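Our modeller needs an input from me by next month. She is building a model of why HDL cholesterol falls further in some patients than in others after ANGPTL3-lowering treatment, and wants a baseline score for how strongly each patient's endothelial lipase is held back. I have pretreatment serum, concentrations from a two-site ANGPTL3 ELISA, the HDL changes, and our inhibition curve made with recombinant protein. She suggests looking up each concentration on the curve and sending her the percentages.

That lookup would compare unlike things. Our curve was made with cell-secreted protein, which is mostly trimer, the form that inhibits. The ELISA also picks up full-length monomer, apparently the largest pool in serum. I could be entering the curve at more than double the real trimer level, making patients look more inhibited than they are. Good recovery of recombinant protein would never warn me. Her input should be measured trimer concentration.

To get it, I will divide one monoclonal into a biotinylated capture portion and a labelled detection portion. A lone chain cannot hold both. I will start with an N-terminal clone, since that domain stays trimeric and active after cleavage. My calibrator will be wild type checked by mass photometry, with ng/mL divided by 190 giving nM of intact trimer.

Then I need to earn some trust in the signal. I will pass a serum pool through Superdex 200 and assay the fractions for trimer, total and ANGPTL3/8. I expect trimer early, ANGPTL3/8 slightly afterwards, and a bigger overlapping monomer peak in the total assay, perhaps followed by C-terminal fragments. In separate spiked runs, wild type should build up the trimer peak, while L124A should build up the second total peak and leave trimer almost untouched.

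I will confirm the monomer by immunoprecipitation and blue native PAGE, as it runs deceptively early against column markers. Purified ANGPTL3/8 needs testing as well, because it carries two ANGPTL3 chains. If it responds, I will correct for it or switch clones.

After checking that fasting was consistent, I will send trimer values to model against HDL change, plus total, ANGPTL3/8 and the trimer-to-total ratio in the same units. A fixed correction factor is unsafe, since there is little evidence beyond healthy donors. I will also tell her that larger oligomers count in this assay and that monomer inactivity rests on mutants in vitro. She will get no percentages, because even trimer levels are not validated for predicting those in patients.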